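When does a positive signal identify its source? In rat fat stromal cells being converted into myelin-forming cells, the marker O4 seems decisive. Yet one factor, Sox10, switches it on without completing the conversion, so counting stained cells exaggerates success.

Similarly, the final exons of mouse triadin seem unique to its long messenger RNA. In heart, a separate RNA carries them too, inflating PCR estimates. Both signatures have additional owners outside their familiar context.

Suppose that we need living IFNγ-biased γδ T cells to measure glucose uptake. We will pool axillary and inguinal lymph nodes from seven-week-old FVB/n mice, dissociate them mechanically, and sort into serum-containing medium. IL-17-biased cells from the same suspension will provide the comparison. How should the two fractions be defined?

Any surface definition raises the same question of ownership. The conventional marker, NK1.1, corresponds to O4 or the final exons, and here its additional owners are IL-17-biased cells. Using it would assign their glucose uptake to IFNγ producers.

Indeed, its preference actually reverses, for unknown reasons. NK1.1 is higher on CD27⁺, IFNγ-biased cells in C57BL/6J, but on CD27⁻, IL-17-biased cells in FVB/n lymph nodes and lung. A stricter NK1.1 threshold is therefore no cure.

Gate live, single CD45⁺ CD3⁺ TCRδ⁺ lymphocytes and divide them by CD27, using a fluorescence-minus-one control. Take all CD27⁺ cells as IFNγ-biased, irrespective of NK1.1, and CD27⁻ cells as the comparison. Check both by IFNγ and IL-17A staining of stimulated aliquots.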